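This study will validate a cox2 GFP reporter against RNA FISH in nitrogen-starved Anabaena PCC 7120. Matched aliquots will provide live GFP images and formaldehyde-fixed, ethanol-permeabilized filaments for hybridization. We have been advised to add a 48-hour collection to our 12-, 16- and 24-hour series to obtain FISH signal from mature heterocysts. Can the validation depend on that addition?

The added collection is sound for this strain, transcript and preparation. Heterocysts label until approximately 20 hours, give nothing at 24, and label at 48, including cells that appear fully mature. Without it, the series would end on a blank, and a faithful reporter could be rejected. Later sampling does not recover the 24-hour measurement, and we will verify that the reporter line keeps its parent's timing.

All fixed aliquots will receive identical ethanol treatment and be divided among cox2, ribosomal RNA and no-probe conditions. Times with ribosomal labeling in vegetative cells but none in heterocysts will be excluded from the heterocyst comparison. GFP at those times will count as neither agreement nor error. Apparent transcript losses will be checked by RT-qPCR.

An analyst blind to both expression channels will assign stages from chlorophyll fluorescence and envelope thickness, so late positives will not default to the proheterocyst class.

We will assess agreement at 12 and 16 hours for developing cells, and at 48 hours for morphologically mature cells.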